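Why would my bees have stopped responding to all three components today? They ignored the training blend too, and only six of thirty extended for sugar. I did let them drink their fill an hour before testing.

They were almost certainly full. Feeding to satiation suppresses proboscis extension to both sugar and learned odours, and an hour is too short for appetite to return. With only six of thirty responding to sugar, today's test tells you little about what they learned.

The memory may well be intact, so keep these bees dark and humid at about 20–25 °C. Check them in four to six hours, or more realistically tomorrow morning, by touching the antennae of a few with 30–50% sucrose without letting them drink. Retest once at least 80% extend, with the components in balanced order and the blend last. Today's unrewarded presentations may have caused some extinction, so analyse this batch separately.

Next time, give the big meal the evening before, about 16 hours ahead of testing. For same-day tests, give only 2–5 µl if they need it, and nothing in the last three hours. Check every bee's sugar response after the odour tests, so that you don't sensitise them beforehand, and exclude those that fail.

If they still ignore sugar tomorrow and look sluggish, suspect tight harnesses, cold or dehydration, and start with fresh bees. If the sugar response returns but the blend response doesn't, check the airflow and make up fresh odours before retraining.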